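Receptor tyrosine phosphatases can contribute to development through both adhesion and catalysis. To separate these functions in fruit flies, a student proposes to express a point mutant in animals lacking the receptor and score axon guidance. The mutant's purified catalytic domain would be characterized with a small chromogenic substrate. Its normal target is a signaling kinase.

Inactivity must be demonstrated on the kinase. Small substrates can miss activity toward a protein, as with bacterial Php1 H64A, which appears dead on them but dephosphorylates its partner in vitro. Similar activity here could make catalytic rescue look like adhesion.

Expose the phosphorylated kinase to mutant domain, normal domain and buffer alone, under conditions where the normal domain removes phosphate. Compare phosphotyrosine per unit of kinase by immunoblot. If the mutant lowers it, choose another substitution. If it remains at the buffer level, make the transgenic flies.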